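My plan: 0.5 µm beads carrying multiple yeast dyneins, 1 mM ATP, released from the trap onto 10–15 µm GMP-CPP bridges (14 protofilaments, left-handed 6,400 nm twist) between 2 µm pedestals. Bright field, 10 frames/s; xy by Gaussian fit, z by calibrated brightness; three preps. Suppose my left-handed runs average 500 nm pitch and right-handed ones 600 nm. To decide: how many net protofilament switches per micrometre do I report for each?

One turn relative to the lattice crosses 14 protofilaments, so the conversion is simple provided that the bead's orbit follows the motors. The lattice itself contributes 1/6.4, or 0.156, left-handed turns per micrometre, equivalent to about 2.2 protofilaments.

I would first check whether the bridge or bulky bead could impose the spiral. Your pedestals should give roughly 1–2 µm of clearance for a 0.5 µm bead, enough for free passage away from the ends. At a rough speed of 50–100 nm/s, a turn takes 5–12 seconds. With an orbital radius near 0.3 µm, the bead moves sideways at 0.2–0.4 µm/s and meets about 0.001–0.002 pN of drag, negligible beside piconewton motor forces. A well-anchored bridge should fluctuate by tens of nanometres, against an orbit nearly 600 nm across. Exchanges between engaged motors may jostle the bead, but it stays on the side where they are bound, so repeated full turns require their attachment points to circle too. The few motors present will not appreciably deplete 1 mM ATP.

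Tracking could mislead if it missed or invented turns, but you have roughly 50–120 frames per revolution. An error in the brightness scale would distort the helix's height without changing its period, which the lateral oscillation gives independently. Handedness does depend on the sign of z, and your calibration supplies that. Neither concern is likely to change the count.

The left-handed runs make 2.00 turns per micrometre with help from the lattice, giving 14 × (2.00 − 0.156) = 25.8. The right-handed runs make 1.667 turns against it, giving 14 × (1.667 + 0.156) = 25.5. Report about 26 net protofilament switches per micrometre in each direction, or one per 39 nm. These are net shifts of the motor team, since individual sidesteps that cancel are not counted.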